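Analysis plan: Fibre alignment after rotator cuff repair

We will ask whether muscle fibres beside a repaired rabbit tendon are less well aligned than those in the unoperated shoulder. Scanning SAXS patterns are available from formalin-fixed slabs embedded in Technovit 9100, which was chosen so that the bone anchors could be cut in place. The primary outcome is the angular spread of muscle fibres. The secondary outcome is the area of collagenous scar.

These patterns arise from repeats as processing leaves them, which neither toughness nor response to ethanol alone predicts. This resin can abolish collagen D-period peaks while retaining myofibril (1,0) and (1,1) peaks at about 1.4 times native q, outside the usual windows.

We will therefore locate the pair in summed equatorial sectors, starting from the thinly supported estimates of 0.25 and 0.43 nm⁻¹. Each pixel's fibre direction will be taken perpendicular to their azimuthal maxima. Unless summed profiles from healthy tendon show collagen orders, scar area will come from histology.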